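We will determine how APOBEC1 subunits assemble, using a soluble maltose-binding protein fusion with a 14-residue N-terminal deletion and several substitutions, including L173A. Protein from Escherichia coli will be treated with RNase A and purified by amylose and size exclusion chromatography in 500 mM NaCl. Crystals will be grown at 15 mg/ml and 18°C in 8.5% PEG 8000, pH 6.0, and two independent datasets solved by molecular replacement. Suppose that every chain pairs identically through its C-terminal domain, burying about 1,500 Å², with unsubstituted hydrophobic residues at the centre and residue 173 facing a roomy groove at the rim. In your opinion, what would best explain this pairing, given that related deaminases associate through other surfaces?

The first thing I would weigh is whether L173A created the pairing, since shortening a side chain can remove a clash that normally keeps two surfaces apart. For that to happen, the native leucine would have to be very hard to accommodate. Here the residue sits at the rim and faces a roomy groove, so three more carbon atoms should fit and might even add favourable contact. The hydrophobic centre, which should supply most of the binding energy, is native sequence. The substitution is therefore an unlikely cause.

Crystal packing also deserves thought, because 15 mg/ml protein in PEG can form weak contacts, and maltose-binding protein can shape a lattice. Two datasets add little independence if they share a crystal form. However, about 1,500 Å² with a hydrophobic core, repeated identically for every chain, is much more typical of a real interface than of an incidental contact, even if that figure counts both faces. It also involves APOBEC1's own domain, and separating the pair would expose a hydrophobic patch to water.

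The best explanation is that APOBEC1 has an intrinsic dimerisation surface in its C-terminal domain, held together mainly by hydrophobic packing. Its C-terminal extension is a feature that most related deaminases lack, so their use of other surfaces is no argument against it: a conserved catalytic fold can support different modes of assembly. I would read this as a genuine APOBEC1-specific dimer, which the protein with leucine at 173 should also form.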